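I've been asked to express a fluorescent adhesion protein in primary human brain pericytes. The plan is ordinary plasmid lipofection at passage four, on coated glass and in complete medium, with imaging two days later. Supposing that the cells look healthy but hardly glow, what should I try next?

Before changing reagents, I should notice that I'm putting foreign material into cells and expecting them to carry on as before. Cells can respond to preparation so quickly that the response passes for their nature. Astrocytes of one genotype give larger calcium signals within minutes of a serum-free wash, probably from losing lipoproteins, and so come to resemble another genotype.

My provocation would be DNA in the cytosol. In primary endothelial and smooth muscle cells, it probably activates TBK1/IKKε and shuts down the transgene. If pericytes behave similarly, I would underestimate delivery and keep adding DNA to cells that were already resisting it.

For endothelium, the answer is just 2.5 µg DNA per million cells plus 5 µM of the kinase inhibitor MRT67307, giving four- to fivefold more protein in full medium. That is only a lead for pericytes, so I'll compare 0, 2 and 5 µM at that DNA dose and twice it. The inhibitor goes in with the complexes, goes back in after the four-hour rinse, and comes out at 24 hours. At 48 hours I'll blot and count fluorescent cells, keeping the lowest doses that give enough signal in healthy cultures.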